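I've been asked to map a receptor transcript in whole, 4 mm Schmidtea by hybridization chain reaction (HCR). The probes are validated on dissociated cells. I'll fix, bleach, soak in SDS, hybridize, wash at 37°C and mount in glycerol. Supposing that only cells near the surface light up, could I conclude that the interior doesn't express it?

Faulty probes are the obvious worry, but their validation covers that. However, it used exposed targets, and mine are buried. Anything enclosed can read as missing when the assay can't get at it. Bacterially released peptide can almost vanish from an acid-extraction assay, probably inside membrane vesicles, while free peptide measures normally.

My dissociated cells are like that free peptide. Overlying tissue probably hinders labeling, and SDS doesn't help, so I could wrongly declare the interior negative.

I'll substitute DEEP-Clear S1 after bleaching, for 30 minutes at 37°C. It improves both deep labeling and brightness, whereas proteinase K mainly helps penetration and adds nothing to S1. I'll wash probes out at room temperature for roughly triple the signal, and keep the glycerol, since Scale S4 abolishes fluorescence. I'll only take a dark interior seriously if a known internal transcript labels well in the same planes.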